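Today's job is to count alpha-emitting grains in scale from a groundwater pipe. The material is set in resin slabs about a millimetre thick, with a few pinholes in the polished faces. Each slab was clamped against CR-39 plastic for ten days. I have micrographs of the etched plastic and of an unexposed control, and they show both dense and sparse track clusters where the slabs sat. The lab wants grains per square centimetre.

Pinholes in slabs this thick would worry me in a high-voltage gas detector, where air pockets can imitate weak grains and I would check each spot's rate over time. But these exposures used CR-39, which records particle damage without any applied voltage, so the pinholes cannot produce discharge spots. I can count as usual. I will measure background track density on the control, count clusters clearly exceeding both that and the surrounding scattered tracks, and divide by the exposed sample area, stating my cluster criterion.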